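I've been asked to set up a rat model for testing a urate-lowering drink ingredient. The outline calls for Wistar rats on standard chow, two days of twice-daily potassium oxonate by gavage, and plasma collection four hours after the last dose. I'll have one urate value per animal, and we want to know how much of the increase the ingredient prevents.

The inhibitor is going in by mouth, alone, for just two days, with a single late bleed. In chow-fed ICR mice, 1.5 g/kg twice daily for one to three days yields no detectable plasma urate rise at that hour. Yet Kunming mice given 250 mg/kg orally each day for a week do show higher serum urate, with injured kidneys. Findings also vary by lab. I can't assign either outcome to rats, and without a rise our ingredient has nothing to prevent.

So I need a pilot of saline against oxonate for our two days, with feeding and sample handling matched. I'll measure plasma urate about one, two, four and eight hours after the final gavage. That will tell me whether and when it climbs, though it won't explain a flat curve.

An adequate rise means I keep oxonate alone. A brief one means I sample inside that window. If there is too little, I'll try adding inosine. In ICR mice, 1.5 g/kg of each gives around 120 µM, low-normal for a person, but rats would need their own test. I'll book the time course first.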